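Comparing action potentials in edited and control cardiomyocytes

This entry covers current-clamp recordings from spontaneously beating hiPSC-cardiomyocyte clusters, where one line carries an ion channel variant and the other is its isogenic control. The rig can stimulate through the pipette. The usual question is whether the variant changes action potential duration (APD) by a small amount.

1. Record spontaneous beats first, without holding current. Pacing can hide an APD difference, probably by triggering beats before the lines' late-diastolic voltages diverge.
2. Pace at 1 Hz, and slower where possible, reporting capture. Faster rates selectively lose long-APD clusters.
3. Test both spontaneous and paced APD90, correcting for two tests, since either may reveal the effect.
4. Compare cycle lengths, because slower beating itself lengthens APD.
5. Analyse take-off potential and upstroke velocity in both modes. The mechanism rests on limited evidence, and depolarised, slower-rising spontaneous beats would support it.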